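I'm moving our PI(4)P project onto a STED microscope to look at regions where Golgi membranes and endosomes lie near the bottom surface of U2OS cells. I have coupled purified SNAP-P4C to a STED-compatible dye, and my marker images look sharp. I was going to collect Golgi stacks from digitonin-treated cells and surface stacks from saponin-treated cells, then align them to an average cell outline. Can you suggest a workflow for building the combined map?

You can record the whole map directly in one cell. Your two preparations solve a problem seen with anti-PI(4)P antibodies, and P4C in cold saponin stains all three compartments at once, whichever microscope follows. Averaging different cells would blur the very spatial relationships you hope to resolve.

Nobody has established why the reagents behave differently, so begin with the full procedure. Warm 4% paraformaldehyde and 0.2% glutaraldehyde in PBS to 37°C, add it, and wait 20 minutes at room temperature. Follow two rinses with 20 minutes in 50 mM ammonium chloride. Transfer to ice and wash in pH 7.2 buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂). Supplement that buffer with 0.5% saponin, 5% BSA and 500 nM probe for a 45–60 minute cold incubation. Wash three times, then apply 2% paraformaldehyde for 10 minutes on ice and another 10 off it. Quench and rinse before mounting.

Experience comes chiefly from HeLa images, so check preservation by viewing U2OS cells weakly expressing GFP-P4C live and again after staining. Avoid bright expressers, whose lipid may already be occupied.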